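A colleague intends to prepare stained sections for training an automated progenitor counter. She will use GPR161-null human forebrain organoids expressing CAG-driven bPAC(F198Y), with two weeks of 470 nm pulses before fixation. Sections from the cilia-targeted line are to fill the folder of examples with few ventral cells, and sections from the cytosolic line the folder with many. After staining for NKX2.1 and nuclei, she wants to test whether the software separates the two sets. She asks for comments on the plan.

Fill the folder of ventral-rich examples from the parental GPR161-null line, which carries no bPAC. The cytosolic line will not provide what she expects. With this promoter and this much illumination, cytosolic bPAC dorsalises the mutant organoids, and NKX2.1-positive cells decline just as they also do with the ciliary construct. Her folders could end up looking much alike. The software would be trained on misleading labels, and an accurate counter might appear to fail because it finds little difference.

Before assembling the training set, she should grow the parent and the cytosolic line together under her full light schedule and count the NKX2.1-positive fraction by hand. A deficit in the cytosolic sections confirms that they cannot stand in for the untreated mutant. If she also wants the software to measure responses to light, she needs dark cultures of each bPAC line to compare with their lit counterparts.

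The cytosolic sections remain useful images when annotated with their actual counts. I would approve the plan with the parent added and both lit bPAC lines filed as treated tissue.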